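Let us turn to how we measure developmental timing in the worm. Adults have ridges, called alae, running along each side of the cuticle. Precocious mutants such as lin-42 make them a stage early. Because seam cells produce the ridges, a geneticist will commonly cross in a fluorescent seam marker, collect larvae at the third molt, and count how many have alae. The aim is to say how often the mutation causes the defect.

We tend to assume that the label only watches. Yet put the standard marker, scm::gfp, into a lin-42 null, and a defect seen in virtually every animal can nearly vanish. With mlt-10::gfp, most of it goes. With an elt-5 mCherry reporter, it stays, although all three are expressed in the hypodermis. Perhaps the many promoter copies soak up a necessary factor, but that idea is untested.

Would you notice? Wild-type carriers look fine, having no early alae anyway, and the scm::gfp mutants keep their sixteen seam cells per side.

The informative control is therefore the same mutant without the reporter. Grow both strains uncrowded and fed, stage them identically, and inspect twenty or more of each with DIC optics. Tally absent, partial and complete ridges. Ask with Fisher's exact test whether either the presence or the completeness of alae has shifted. If so, change markers or take your alae data from unmarked animals.

We know this for one allele and one phenotype, so do not assume that other mutants or single-copy reporters behave alike. Test that particular reporter before carrying a penetrance from one strain to another.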